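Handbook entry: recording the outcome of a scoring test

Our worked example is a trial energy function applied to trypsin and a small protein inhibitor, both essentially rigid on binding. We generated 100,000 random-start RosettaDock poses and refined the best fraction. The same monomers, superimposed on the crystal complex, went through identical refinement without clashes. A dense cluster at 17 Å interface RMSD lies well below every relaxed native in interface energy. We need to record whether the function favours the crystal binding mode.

Random starts mislead when the native appears to win, because deeper funnels may have gone unvisited. Such apparent passes need a replica-exchange search. Here a deeper funnel has already been found, so the ordinary reading holds.

1. Record a failure, because a clearly deeper non-native basin counts whichever search found it.
2. Skip replica exchange for this verdict, since finding more competitors cannot put the native back in first place.
3. Save the 17 Å cluster and the reference, because their energy terms will help show what the function misjudges.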